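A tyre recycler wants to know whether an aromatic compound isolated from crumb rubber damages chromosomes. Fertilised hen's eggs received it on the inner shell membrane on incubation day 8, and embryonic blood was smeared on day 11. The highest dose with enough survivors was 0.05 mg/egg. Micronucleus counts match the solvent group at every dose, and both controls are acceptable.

Ordinarily, flat counts up to the survival limit mean a negative, but that assumes embryos survive doses that induce micronuclei. Counts come only from survivors, so a genotoxin that kills first looks inactive. Suspect this below 1 mg/egg.

It follows that the test needs more tolerant embryos, and those a day older may withstand roughly two to ten times more. Find the dose limit afresh with a single day-9 application, exploring beyond 0.5 mg/egg if solubility permits. Test up to that limit, still sampling on day 11. Evidence for this is limited, so check the gain in your own survival counts.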